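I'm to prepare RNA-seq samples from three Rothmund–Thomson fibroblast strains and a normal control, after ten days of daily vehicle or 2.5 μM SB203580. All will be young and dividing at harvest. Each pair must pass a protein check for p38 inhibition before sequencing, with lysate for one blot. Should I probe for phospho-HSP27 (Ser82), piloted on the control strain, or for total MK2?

Senescence could shift p38 activity unpredictably, but these cultures will be young, so I can leave that aside. What bothers me is setting an entry test in healthy cells and then applying it to patients' cells. If the signal has more than one route feeding it, a pilot only tells me which route matters in the cells I piloted.

Ser82 is such a signal, since p38 reaches it through MK2 and other kinases reach it independently. My control could pass while properly inhibited patient cultures failed. I would then be excluding the very samples that the project is about.

This is more than a theoretical risk. Rothmund–Thomson fibroblasts can keep their full phospho-HSP27 signal under SB203580 with p38 blocked, while normal cells show a fall. Nobody knows why, and the evidence is too sparse to say that all three of mine will do it.

I'll spend the lysate on total MK2, which p38 phosphorylates directly. Vehicle and drug go in adjacent lanes, with good separation at 45–50 kDa and the loading control well away. A pair passes if the vehicle shows two bands and the drug leaves only the lower. If the activated upper band survives, I'll check the drug and dosing before sending any RNA.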